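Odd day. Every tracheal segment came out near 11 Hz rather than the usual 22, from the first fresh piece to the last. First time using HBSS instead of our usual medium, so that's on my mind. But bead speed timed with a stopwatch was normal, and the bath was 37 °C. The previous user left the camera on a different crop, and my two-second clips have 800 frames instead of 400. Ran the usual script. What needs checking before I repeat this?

Check the frame rate your script assumes. Getting 800 frames in two seconds means the camera ran at 400 fps, probably because the smaller crop allowed faster readout. A script still using 200 fps would report 22 Hz as exactly 11 Hz. Normal bead speed also suggests that the cilia were fine.

- Confirm the real frame interval from the timestamps or metadata of an original file. If those are missing, film a running stopwatch with the same settings.
- Rerun one clip with that rate. If it is 400 fps and the script used 200, today's data are recoverable. Reanalyse everything rather than doubling the results, since filters and frequency limits may also depend on the rate.
- Count beats independently on a kymograph. At 400 fps, a 22 Hz beat takes about 18 frames, whereas a true 11 Hz beat takes about 36.

HBSS only becomes a suspect if the manual count really gives 11 Hz. In that case, check that it contains calcium and magnesium and holds pH 7.4 on the stage, then compare it with your usual medium on pieces of the same trachea.

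You probably don't need to repeat the experiment. Have the script read the frame rate from each file, load a saved camera preset every session, and check any other recordings made since the crop changed.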